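An inducible gene is meant to let plant biologists choose when cells make extra growth hormone. Yet the uninduced gene can leak enough to stimulate growth, so comparing induced with uninduced cells hides the benefit.

Microbiologists similarly mutate a protein's export signal to obtain a blank. For unresolved reasons, the protein can vanish from the medium yet persist in surface extracts, making real signal look like background. In both cases, a trusted negative is partly positive.

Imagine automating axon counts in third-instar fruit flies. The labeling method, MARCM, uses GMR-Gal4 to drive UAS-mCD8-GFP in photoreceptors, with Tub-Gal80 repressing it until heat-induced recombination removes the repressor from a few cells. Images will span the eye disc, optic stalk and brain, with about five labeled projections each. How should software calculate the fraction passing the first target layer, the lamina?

Here the trusted negative is repressed tissue, and, as with the plant gene or export mutant, any signal it retains will be misassigned. A nonclonal fiber running deep would inflate the fraction considerably.

Such a fiber is known. Bolwig's nerve, the larval optic nerve, glows despite Gal80, although nobody has established why. Expect this one bundle to pass through the stalk into the brain even without clones. Confirm its appearance in unshocked larvae of the same genotype, have the software exclude it, and accept only axons connected to green cell bodies in the disc. Before calculating any fractions, check that clone-free images score zero.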